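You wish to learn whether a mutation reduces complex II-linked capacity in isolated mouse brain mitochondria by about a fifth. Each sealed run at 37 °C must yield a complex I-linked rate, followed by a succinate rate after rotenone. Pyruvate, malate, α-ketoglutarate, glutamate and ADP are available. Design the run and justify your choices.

Model answer. Both measurements share one liquid, and products left in place can restrain later reactions. Similarly, organic films grafted onto graphite grow thinner at very slow reagent flows, probably because accumulating iodine intercepts the film-forming radicals.

The likely offender here is oxaloacetate, which inhibits complex II. Through aspartate aminotransferase, α-ketoglutarate favours its formation and glutamate its removal. Choosing α-ketoglutarate over glutamate could cut the succinate rate by 40% or more and hide the deficit.

Rotenone is insufficient protection, so glutamate must be present. I would supply 10 mM glutamate, 2 mM malate, 2 mM ADP and 10 mM pyruvate, with no α-ketoglutarate, and record the first rate. I would then add about 1.5 µM rotenone and 10 mM succinate, and compare plateaus between genotypes.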